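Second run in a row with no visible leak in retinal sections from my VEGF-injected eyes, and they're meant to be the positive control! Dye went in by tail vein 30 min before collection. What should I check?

Check what happens to the tissue after collection first. Assuming the dye is Evans blue or ordinary FITC-dextran, it can wash out in fixative, sucrose, alcohols or staining buffers, leaving even a leaky retina blank.

The quickest test is to flat-mount one VEGF retina, unperfused and only briefly fixed, and image it immediately beside a vehicle control. Bright vessels with surrounding haze implicate your section preparation. Dark vessels point to imaging or dye delivery, while crisp vessels without haze point to the VEGF or its timing.

1. To prevent washout, snap-freeze the eye unfixed in OCT and image 15 to 20 µm sections dry, without washing. If you need co-staining, use lysine-fixable 70 kDa dextran and PFA fixation.
2. Make sure you are using fluorescence, as retinal Evans blue is rarely visible in brightfield sections. A Cy5 filter set works, and a drop of dye diluted in serum will test it. Expose for the tissue between vessels, where the signal is much dimmer.
3. Confirm that the dye entered the circulation. With Evans blue at the usual 45 mg/kg, unpigmented ears and paws turn blue within minutes. Resistance or a tail bleb suggests a miss. Save plasma from each animal as a check.
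4. Review the timing. Thirty minutes can reveal a strong leak, but one to two hours lets more Evans blue accumulate. The interval after VEGF matters separately, and about 24 hours is a common starting point. Several days may be too late.
5. Try a fresh VEGF aliquot, stored with carrier protein. Around 50 to 100 ng per eye is typical in rodents. Leave the needle in for 30 seconds to limit reflux.

Before using more animals, stain your existing sections for albumin alongside a vessel marker such as isolectin B4. Albumin is fixed in place, so more of it outside vessels than in vehicle eyes, away from the needle track, would show that the VEGF worked and could rescue both runs.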